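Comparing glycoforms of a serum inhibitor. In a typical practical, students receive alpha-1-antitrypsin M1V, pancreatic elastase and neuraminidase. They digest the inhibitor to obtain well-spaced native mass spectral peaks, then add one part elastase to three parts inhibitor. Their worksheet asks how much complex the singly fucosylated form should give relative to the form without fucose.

Reserve an undigested aliquot and assay it alongside the digest at the same elastase dose, because digestion can change function. For each, calculate complex/free intensity and divide the monofucosylated value by the non-fucosylated one, over at least three independent runs. Expect a quotient above one before digestion and essentially one afterward, so the digested forms share an expected ratio. Reasoning from the fucose's continued presence gives the wrong answer, as its benefit appears to be delivered through the sialylated glycan tips. Other proteins and variants behave differently, and each requires its own paired test.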